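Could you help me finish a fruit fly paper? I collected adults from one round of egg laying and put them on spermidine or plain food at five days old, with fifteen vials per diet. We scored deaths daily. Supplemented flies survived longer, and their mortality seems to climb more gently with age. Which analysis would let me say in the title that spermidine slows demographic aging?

That title needs independently reared cohorts, so start fresh egg collections first. For now, you can say that survival was extended.

The tempting analysis tests the slope b in the Gompertz hazard, a·exp(bt). But log HR(t) = Δlog(a) + Δb·t, so different mixtures of baseline and slope can deliver much the same overall benefit. A shift in early deaths can change the mixture sharply. Even bootstrapping by vial misses variation between rearings.

1. Present Kaplan–Meier curves and the Cox hazard ratio first.
2. Counting time from the diet switch, fit each cohort separately with R's flexsurv: `flexsurvreg(Surv(t, event) ~ diet, anc = list(shape = ~diet), data = d, dist = "gompertz")`.
3. Tabulate baseline hazard beside doubling time, ln(2)/b, with intervals.
4. Compare rearings using z = (Δb₁ − Δb₂)/√(SE₁² + SE₂²), where Δb is treated minus control slope. Repeat for Δlog(a).
5. Claim slower aging only if a similarly sized slope reduction recurs.

The evidence for this instability is limited and comes from mice. Your repeats will show how much it matters in your flies.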